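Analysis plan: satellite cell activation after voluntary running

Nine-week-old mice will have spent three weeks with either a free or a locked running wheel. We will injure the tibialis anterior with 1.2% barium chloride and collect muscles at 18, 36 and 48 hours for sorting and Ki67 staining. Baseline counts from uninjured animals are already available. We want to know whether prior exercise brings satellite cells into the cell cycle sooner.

These data arise from the cells that survive the injection, and the injected volume shapes both their number and their timing. A customary 50 µL dose causes massive loss by 18 hours and delays division, which could obscure an effect of running. Proliferation evens out between volumes by about day four, so good eventual repair does not validate that dose here.

1. Both groups will receive 10 µL per muscle, under anaesthesia with analgesia. This is the most consequential choice in the design. We will use a microsyringe and 30-gauge needle, injecting lengthwise over about ten seconds during withdrawal and pausing before exit.

2. A pilot at 18 and 48 hours will include uninjured mice from each housing condition. The remaining fraction will be cells per injured muscle divided by cells per uninjured muscle. We expect to lose about half even at this volume.

3. Muscles per sample will equal cells required divided by a conservative yield, rounded up. Until the pilot is complete, we will budget 1,800 cells per muscle.

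4. Pax7 staining will distinguish true loss from poor extraction. If far less than a third of the population remains at 18 hours, we will review delivery.

5. Sections from several levels will be inspected for spared patches, whose resting cells would dilute the activated population. We will correct needle placement before considering more fluid.

6. Groups will be compared at each time using absolute counts alongside Ki67 percentages, with each mouse or independent pool as one replicate. Roughly a fifth of cells should be positive in controls. Positivity will be interpreted as cycling among survivors, since it does not establish completed division.

The evidence for 10 µL is limited, and neither the best volume nor the delay in hours is established. Our pilot values will therefore replace these planning figures.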